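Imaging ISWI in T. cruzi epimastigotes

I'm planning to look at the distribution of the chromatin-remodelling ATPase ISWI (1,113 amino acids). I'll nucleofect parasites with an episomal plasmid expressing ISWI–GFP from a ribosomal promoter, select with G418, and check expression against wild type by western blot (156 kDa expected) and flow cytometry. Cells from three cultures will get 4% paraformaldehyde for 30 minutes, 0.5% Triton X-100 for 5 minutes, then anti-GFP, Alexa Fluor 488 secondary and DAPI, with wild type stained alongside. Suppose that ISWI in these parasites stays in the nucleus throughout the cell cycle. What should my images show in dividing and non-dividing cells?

A newly made ISWI–GFP molecule must fold in the cytoplasm and be carried through a nuclear pore, since at 156 kDa it is far too large to diffuse in efficiently. GFP could obstruct this, but it would have to hide the import signal or misfold much of the protein. A terminal tag on a large, multidomain protein usually does neither, and nothing here suggests otherwise. Cleaved GFP could add a diffuse glow, but the western blot would reveal a band near 27 kDa.

Once inside, the molecule stays enclosed even as the parasite divides. Trypanosomes have a closed mitosis, in which the envelope persists, the spindle forms within it and the chromatin does not condense into conspicuous chromosomes. There is therefore no stage at which envelope breakdown releases ISWI into the cytoplasm.

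At harvest, the parasite experiences a few minutes of washing, which is little time to relocate a nuclear protein. Paraformaldehyde then immobilises it within minutes, and 30 minutes of crosslinking precedes the Triton, so substantial extraction is unlikely. The brief detergent step should give antibodies adequate access to the nucleus.

The images should therefore show green signal coinciding with nuclear DAPI at every stage. Non-dividing cells, with one nucleus, one kinetoplast and one flagellum, should have a single green nucleus, possibly with a dimmer nucleolar centre. Dividing cells should keep that signal as the second flagellum appears and the kinetoplast divides, then show an elongated or dumbbell-shaped green nucleus, and finally two green nuclei before cytokinesis. The intensely DAPI-stained kinetoplast should be negative, and the cytoplasm should be close to wild-type background. Brightness will vary between cells with episome copy number, and some may be nearly negative, but the location should remain nuclear.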